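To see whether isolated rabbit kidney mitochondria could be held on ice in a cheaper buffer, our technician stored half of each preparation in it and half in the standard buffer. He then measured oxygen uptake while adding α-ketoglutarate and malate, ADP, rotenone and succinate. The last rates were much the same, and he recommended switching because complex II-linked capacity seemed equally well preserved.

The usual practice is to trust rotenone to cancel earlier substrates, but α-ketoglutarate can still suppress succinate oxidation, probably by favouring the inhibitor oxaloacetate. Both halves could therefore match despite unequal preservation. He should repeat the comparison with 10 mM glutamate, which removes oxaloacetate, and 2 mM malate, omitting α-ketoglutarate. He should then add 2 mM ADP, 10 mM pyruvate, about 1.5 µM rotenone and 10 mM succinate, and judge the buffers on that plateau. The evidence comes from brain, so running both starting mixtures side by side will show whether kidney is affected.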